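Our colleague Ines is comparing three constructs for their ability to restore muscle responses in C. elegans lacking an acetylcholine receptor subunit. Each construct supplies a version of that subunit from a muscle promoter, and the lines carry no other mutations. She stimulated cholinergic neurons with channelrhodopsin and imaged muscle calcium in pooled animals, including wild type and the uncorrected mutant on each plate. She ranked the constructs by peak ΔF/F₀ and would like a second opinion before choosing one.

Keep the ranking by peak amplitude. Peaks are unreliable when the defect lies in vesicle loading or priming, because such mutants can respond at full height, probably through more excitable muscle. Those strains need about two minutes of stimulation, followed by scoring of the decline in the peak-normalised trace. Ines's animals lack a muscle receptor subunit, and her constructs act in muscle. Receptor defects are expected to make the response smaller, so recovery of its size answers her question. Normalising to the peak would discard the difference she needs.

She can complete the analysis as follows.

1. Use about 1,000 animals of matched age per well, with at least three independent replicates of every line and both controls.
2. Record a baseline to obtain F₀, then apply the same blue illumination to all wells. Pooled wild-type signals usually peak near 10% ΔF/F₀ within 20 seconds. Record long enough to capture any slower line's maximum, and do not borrow the faster timing of single animals.
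3. Subtract the fluorescence offset caused by the blue light. Confirm that animals raised without retinal give flat traces.
4. Calculate ΔF/F₀ = (F − F₀)/F₀ and take the peak for each well. Note the time to peak as a quality check.
5. Confirm that the uncorrected mutant falls below wild type by clearly more than the replicate scatter. The expected receptor pattern rests on few alleles, so her own controls should establish this gap.
6. Calculate recovery as (construct peak − mutant peak)/(wild-type peak − mutant peak), using controls from the same plate. Zero means no recovery, and one means a wild-type response.
7. Rank the constructs by mean recovery, show the scatter, and treat differences within that scatter as unresolved.

If the leading construct holds its place in a fresh batch of animals, she can go ahead with it.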